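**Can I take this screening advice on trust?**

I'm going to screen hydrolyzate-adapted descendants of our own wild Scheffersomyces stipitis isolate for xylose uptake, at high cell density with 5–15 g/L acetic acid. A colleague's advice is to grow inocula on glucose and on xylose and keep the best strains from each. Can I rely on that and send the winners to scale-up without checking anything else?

**Best answer:** Start there, but you do need a check. Among NRRL Y-7124 derivatives in dense, defined-medium cultures at those acid levels, changing the inoculum sugar changes who comes out ahead, and using just one can hide around half of the better strains. The same pattern is unproven for your parent.

Compare each descendant with your wild isolate after each sugar, which will show whether your rankings split too. Even the glucose-grown order is a weak guide to glucose-rich switchgrass hydrolyzate, so run both sets of winners in your own hydrolyzate and scale up the best from that.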